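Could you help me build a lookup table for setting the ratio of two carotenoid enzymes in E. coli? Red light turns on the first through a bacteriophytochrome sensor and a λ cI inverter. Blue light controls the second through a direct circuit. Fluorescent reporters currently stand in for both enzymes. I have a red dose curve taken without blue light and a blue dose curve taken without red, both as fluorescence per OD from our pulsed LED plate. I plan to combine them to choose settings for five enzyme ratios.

Your blue curve was taken without red light, which is when the inverter makes the most cI. High cI can lower expression from a neighboring circuit with no designed cI target. Adding red may therefore raise both enzymes, and your table would underestimate the second. A correction for ribosome competition would push that estimate further the wrong way.

1. List the expected cI level for each setting. It is high in darkness and blue alone, and low under saturating red. Provisionally expect less of the second enzyme wherever it is high.

2. Confirm that the blue circuit contains no cI. Two such inverters share one repressor pool, so either output would need both lights.

3. Read both reporters over a red by blue grid that includes zeros. Average intensity is peak intensity times the fraction of time on. Sample around 1–2 µW/cm² of red, where the response may already be half-maximal, and check whether strong blue activates the red sensor.

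4. Let P be the blue reporter's background-corrected fluorescence per OD. At each blue setting that permits expression, calculate R = P(red on)/P(red off). Values above one suggest repressor-associated suppression, and values below one suggest burden. Values near one could mean independence or cancellation.

5. Repeat using the same red sensor without its inverter. If the red dependence disappears, the inverter is implicated. This version responds in reverse and can give roughly sevenfold less output, so it does not match burden.

6. Optionally, delete only the inverter's reporter, which should leave suppression intact. A DNA-binding-defective cI would test whether binding is required. Both checks remain unproven proposals.

Choose your five settings from the measured grid. The evidence for this effect comes from one strain and gives no general size, so recheck with the real enzymes, whose burden could dominate.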